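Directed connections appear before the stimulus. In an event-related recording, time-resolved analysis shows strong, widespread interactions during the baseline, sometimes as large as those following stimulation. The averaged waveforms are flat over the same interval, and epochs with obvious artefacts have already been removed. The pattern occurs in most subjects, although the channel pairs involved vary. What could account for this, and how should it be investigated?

Most likely you are seeing ongoing coupled activity, such as alpha, which averages away because it isn't phase-locked to the stimulus. Check single-trial baseline spectra and coherence. If their peaks match the connections, report changes from baseline.

Volume conduction or a shared reference is next. Suspect it if coupling has near-zero lag or keeps its direction after time reversal, and reanalyse using bipolar or source signals.

The estimator may also contribute. Connections strongest at the epoch's start suggest adaptive filter initialisation, so add a second of lead-in and discard it. Those just before onset suggest leakage from long windows or zero-phase filtering, so shorten the windows or filter causally. A general linear Kalman filter fitted jointly to all trials can also mistake noise for connections at high sampling rates, which require many lags. If you used one, see whether they disappear when you fit trials separately and average the connectivity.

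Finally, shuffle trials independently for each channel. Values that remain equally large indicate estimation bias, calling for fewer channels or more trials.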